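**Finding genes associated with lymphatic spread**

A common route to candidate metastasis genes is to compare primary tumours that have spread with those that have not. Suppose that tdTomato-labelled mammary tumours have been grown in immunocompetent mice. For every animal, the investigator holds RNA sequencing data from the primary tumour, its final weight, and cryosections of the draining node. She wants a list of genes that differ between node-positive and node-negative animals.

The gene list depends on assigning animals correctly. Reporter protein from the tumour builds up on the node's follicular dendritic cells independently of metastasis. Since these cells are CD45-negative and contiguous, scoring red non-leukocyte clusters places metastasis-free animals in the positive class and dilutes true expression differences. Deeper sequencing cannot repair those labels.

Nodal status should therefore be settled first. At least three separated levels are stained with DAPI, CD21/35 to reveal the networks, and IgD to delineate follicles. Reticular tdTomato coinciding with bright CD21/35 is set aside. Adjacent sections stained for CD169 and LYVE-1 distinguish macrophage uptake and lymphatics. A blinded observer then counts intact, nucleated, reporter-filled cells lacking these markers, resolves those near follicles by confocal microscopy, and applies a predetermined threshold.

Expression is then compared between positive and negative animals with primaries of matching size. Otherwise, genes associated with growth may be mistaken for genes associated with spread.

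The frequency of misclassification is unknown, and the evidence derives from one tumour model. Investigators can gauge it in their own material by classifying animals with and without the network signal.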